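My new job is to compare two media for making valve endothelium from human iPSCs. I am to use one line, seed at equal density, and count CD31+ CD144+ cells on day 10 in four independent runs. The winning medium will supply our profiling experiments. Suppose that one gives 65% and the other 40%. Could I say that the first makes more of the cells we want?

The whole ranking would hang on two markers that belong to a much larger family than my target. When features run through a family, finding several together says little about which member I have, and the count comes out too high. I remember this from stool DNA in short bowel syndrome. Most genes of a bile acid pathway turn up even when its products are nearly absent, probably because other bacteria carry similar genes.

My equivalent is vascular endothelium, which appears in valve cultures and is also double-positive. The extra 25 percentage points could be entirely vascular. I could claim a higher endothelial share, yet still pick the worse medium.

I will therefore divide the live CD144+ singlets by LEPR and CLDN5. The LEPR+ CLDN5− cells are endocardial, covering both valve and chamber, and the CLDN5+ cells are vascular. NPR3 won't do, since valve endothelium lacks it. I need antibodies to extracellular epitopes, a vascular positive control and fluorescence-minus-one boundaries. Evidence for the sort is limited, so I'll first check pilot fractions for endocardial ART4 and vascular PREX2. If they separate, I'll rank the media by LEPR+ CLDN5− yield and collect that fraction for profiling.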